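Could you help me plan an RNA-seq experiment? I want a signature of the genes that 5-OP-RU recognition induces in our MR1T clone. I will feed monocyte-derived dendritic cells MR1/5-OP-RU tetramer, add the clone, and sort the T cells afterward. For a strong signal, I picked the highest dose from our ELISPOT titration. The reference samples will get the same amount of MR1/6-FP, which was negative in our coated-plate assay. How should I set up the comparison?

First establish that your reference will be unstimulated. MR1/6-FP that is inert on a plate can activate a clone when dendritic cells receive large amounts. Genes induced in both arms could then drop out of your signature.

Repeat the ELISPOT with both tetramers at matched doses, from 0.01 pM to your proposed dose, keeping the dendritic cells in. The evidence covers a single clone, so yours may differ. Sequence at a dose where 5-OP-RU gives a clear, unsaturated response and 6-FP matches cocultures without tetramer. Include those untreated cocultures as a third sequencing arm.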